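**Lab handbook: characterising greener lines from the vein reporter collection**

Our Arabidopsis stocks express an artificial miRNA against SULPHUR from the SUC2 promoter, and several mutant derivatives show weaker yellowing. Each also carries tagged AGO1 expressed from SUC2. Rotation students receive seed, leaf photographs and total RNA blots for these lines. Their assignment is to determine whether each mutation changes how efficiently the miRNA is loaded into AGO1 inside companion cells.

SUC2 misleads when vein bleaching is taken as a measure of local spread, because phloem delivery can mask defective secondary plasmodesmata. That question calls for an epidermal ATML1 reporter. Here, the miRNA and tagged AGO1 are made in the same cells, and loading is measured there. The RNA need not cross any wall, so use the existing stocks.

1. Grow mutants beside the parent and harvest leaves of matching age, so that development does not confound the comparison.
2. Save some of each extract as input, because a smaller miRNA supply could otherwise resemble poor loading.
3. Immunoprecipitate the tagged AGO1, which selects complexes from companion cells. Process an untagged line alongside it to reveal background binding.
4. Divide the bound artificial miRNA signal by the recovered AGO1 protein signal, since recovery varies between tubes.
5. Compare independent replicates with the parent. Less bound miRNA despite similar input suggests a loading defect. If input falls in proportion, examine production or stability first.
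6. Limit your conclusion to loading in companion cells, since that is what this assay measures.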